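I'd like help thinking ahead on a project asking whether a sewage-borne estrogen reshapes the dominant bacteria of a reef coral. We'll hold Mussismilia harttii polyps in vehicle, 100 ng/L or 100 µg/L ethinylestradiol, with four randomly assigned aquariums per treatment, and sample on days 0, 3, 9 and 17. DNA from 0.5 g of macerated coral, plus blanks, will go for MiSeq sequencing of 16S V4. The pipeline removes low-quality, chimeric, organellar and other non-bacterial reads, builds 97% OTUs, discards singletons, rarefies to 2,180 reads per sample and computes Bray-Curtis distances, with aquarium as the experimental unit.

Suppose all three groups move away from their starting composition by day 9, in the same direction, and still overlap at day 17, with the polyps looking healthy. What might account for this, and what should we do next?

Bray-Curtis distances are driven mainly by abundant taxa, so what matters is whether 2,180 reads measures those well. An OTU at 10% gives about 218 reads, and one at 1% about 22. Rare members will be missed, but your question concerns the dominant ones, and rarefying after organellar removal gives every retained sample the same bacterial depth. Deeper sequencing is unlikely to change the picture.

A parallel shift that includes the vehicle group points to something all the tanks share, most likely acclimation to aquarium water, light and food, with a possible contribution from the solvent. The overlap means that ethinylestradiol, even at 100 µg/L, did not detectably reshape the dominant bacteria within 17 days.

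Next, test the treatment-by-time interaction with PERMANOVA, respecting the repeated sampling of aquariums, and report effect sizes, since four tanks per group will mainly reveal sizeable effects. Then identify the OTUs behind the shared drift. In any follow-up, acclimate the polyps for several weeks before dosing and extend the exposure.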